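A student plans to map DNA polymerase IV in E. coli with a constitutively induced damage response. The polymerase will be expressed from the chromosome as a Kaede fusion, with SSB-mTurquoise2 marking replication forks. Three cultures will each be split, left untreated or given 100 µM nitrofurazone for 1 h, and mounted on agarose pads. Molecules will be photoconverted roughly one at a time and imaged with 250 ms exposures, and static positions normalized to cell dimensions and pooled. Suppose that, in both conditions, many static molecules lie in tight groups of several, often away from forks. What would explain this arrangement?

Kaede is an obligate tetramer. Unlike monomeric labels such as PAmCherry, it assembles with three other copies of itself, so the fusion will tie Pol IV molecules together in fours wherever they are in the cell.

Could that be enough to produce the pattern? Each subunit has its own chromophore and photoconverts independently. Sparse conversion will therefore reveal one stationary tetramer as up to four apparently separate molecules at the same position, and blinking can add further counts. That matches tight groups of several. A free tetramer should still diffuse fast enough to blur in 250 ms, but four linked polymerases can hold DNA or partner proteins more persistently than one, and may form larger, slow assemblies. The constitutive damage response raises Pol IV levels, which favors this. Such complexes need not lie at forks.

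Both conditions carry the same tag, but that offers no protection, because the question concerns the arrangement itself. Clustering with and without nitrofurazone is just what a tag effect predicts. Pooling three cultures would only reproduce it more precisely.

The most likely explanation for the grouping is therefore Kaede oligomerization. Pol IV may well bind DNA away from forks, but these data could not establish native clusters, storage sites or repair centers. Even the fraction at forks is suspect, since tetramerization could alter access to the clamp and SSB.

The student should rebuild the chromosomal fusion with a monomeric label, such as PAmCherry or mEos3.2, and confirm that it supports wild-type nitrofurazone resistance. Repeated localizations from blinking should be merged, and fork distances compared with a randomized distribution within the nucleoid. Groups that persist with two different monomeric tags would deserve a biological explanation.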